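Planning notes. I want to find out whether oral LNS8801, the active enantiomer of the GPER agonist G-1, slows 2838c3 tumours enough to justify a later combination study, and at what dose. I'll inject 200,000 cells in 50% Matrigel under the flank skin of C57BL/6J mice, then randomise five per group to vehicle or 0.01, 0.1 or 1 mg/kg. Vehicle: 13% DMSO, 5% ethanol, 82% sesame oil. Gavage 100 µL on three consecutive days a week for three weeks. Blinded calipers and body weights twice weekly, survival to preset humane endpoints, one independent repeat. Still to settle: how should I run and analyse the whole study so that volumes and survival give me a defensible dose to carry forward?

The doses span a hundredfold, so the highest might engage receptors besides GPER. That would affect a mechanistic claim, but my choice rests on efficacy and tolerability, whichever receptor is responsible.

I'll randomise once tumours are measurable, balancing volume and cage. The primary analysis will fit log volume in a mixed model, comparing each dose's growth rate with vehicle using Dunnett's adjustment and treating experiment as a block. Survival is secondary, using Kaplan–Meier curves and a log-rank test stratified by experiment. Ten mice per dose will resolve only sizeable differences, so I'll predefine worthwhile slowing and carry forward the lowest well-tolerated dose that achieves it, with near-maximal effect, in both runs.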